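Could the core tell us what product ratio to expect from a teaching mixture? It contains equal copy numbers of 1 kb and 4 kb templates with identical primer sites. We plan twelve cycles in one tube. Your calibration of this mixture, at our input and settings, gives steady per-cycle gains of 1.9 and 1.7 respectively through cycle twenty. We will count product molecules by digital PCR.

Unequal primer binding is the usual concern, but your templates have the same sites.

You are projecting a small advantage through repeated steps, which misleads when the rates are guesses or are carried into conditions where they don't hold. For example, guessed gains can predict that short products will overwhelm a forty-cycle library, whereas four bead-purified rounds of ten cycles retain 0.7–10 kb products, probably helped by fresh reagents and artifact removal.

Your gains, however, are measured on this very mixture, and your uninterrupted run ends well inside the range where they stay constant. Ordinary compounding therefore applies. Divide 1.9 by 1.7 and raise the result to the twelfth power, which gives about 3.8. Run the twelve cycles in one tube as planned, and tell the students to expect roughly four short molecules for every long one.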